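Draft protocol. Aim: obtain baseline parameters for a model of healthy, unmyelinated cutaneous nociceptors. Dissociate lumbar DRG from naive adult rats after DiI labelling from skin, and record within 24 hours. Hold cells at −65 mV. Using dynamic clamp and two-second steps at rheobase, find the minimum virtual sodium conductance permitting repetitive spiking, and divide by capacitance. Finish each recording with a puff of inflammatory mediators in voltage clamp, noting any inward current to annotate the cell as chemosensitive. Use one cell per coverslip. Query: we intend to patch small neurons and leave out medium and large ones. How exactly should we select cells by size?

The model needs unmyelinated skin nociceptors, and what I can see is a labelled soma of a certain size. DiI supports the skin origin. In adult rat DRG, small diameter is a reasonable guide to a C fibre, although some thinly myelinated neurons and low-threshold C mechanoreceptors overlap. Size therefore enriches for the intended population without proving identity.

Could the selection distort the parameter? Larger cells generally need more total conductance, and dividing by capacitance deals with much of that. Choosing cells by capacitance would be less clean, since neurites and attached glia can affect it, and selection would then depend on the denominator of the result. Recording within 24 hours limits outgrowth and culture-induced changes, but an optical measurement before patching avoids that dependence.

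Would pushing towards the very smallest cells improve purity? It might exclude a few more myelinated neurons, but it would also discard many ordinary C nociceptors and skew the mixture of subtypes. For a baseline model, I want the whole conventional small range.

I also wonder whether these cells remain a fair baseline. The animals are naive, so I have no reason to expect injury-driven shifts in size or excitability beyond those of labelling and dissociation. The mediators arrive after the conductance measurement, and using one cell per coverslip prevents them from sensitising the next cell. Because the response is only an annotation, it does not bias inclusion. None of this calls for an unusual selection rule.

I would go ahead with the usual criterion, taking DiI-positive neurons with a soma diameter of 30 µm or less. Measure this in a calibrated brightfield image before patching, as the mean of the longest axis and its perpendicular, and sample across that range. I am reasonably confident this will yield mostly C nociceptors, which I would describe as putative.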